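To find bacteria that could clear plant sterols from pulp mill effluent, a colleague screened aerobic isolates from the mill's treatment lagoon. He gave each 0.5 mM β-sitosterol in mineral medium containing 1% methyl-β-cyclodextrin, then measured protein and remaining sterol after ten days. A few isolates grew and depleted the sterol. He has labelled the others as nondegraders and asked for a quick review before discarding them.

He should keep those isolates and retest them both without carrier and with tyloxapol. Cyclodextrin may disperse a sterol well and still not suit a given bacterium. The right delivery depends on the strain and steroid together, so one recipe can miss useful organisms. The evidence is limited to a few actinobacteria on cholesterol or testosterone, and these retests will show whether it extends to his sitosterol cultures.

He can start at 0.05–0.5% tyloxapol, checking tolerance on a known substrate. Every formulation needs an inoculated sterol-free control and an uninoculated sterol control. Net growth is protein with sterol minus protein without it. Removal, measured in whole-culture extracts, is 1 − (sterol in culture ÷ sterol in uninoculated control).

Isolates that remain negative should receive an extra growth substrate under all three delivery conditions. One reproducible positive is enough to keep an isolate, though he should distinguish growth on sterol alone, removal without demonstrated growth, and metabolite accumulation. For the rest, the label should read "not detected", followed by the conditions tried.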